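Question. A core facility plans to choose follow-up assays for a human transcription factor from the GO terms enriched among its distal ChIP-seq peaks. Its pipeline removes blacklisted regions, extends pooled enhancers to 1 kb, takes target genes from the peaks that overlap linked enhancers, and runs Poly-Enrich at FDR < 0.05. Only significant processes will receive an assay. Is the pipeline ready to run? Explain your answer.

Model answer. The overlap step acts as a filter, because an observation continues only if a database already describes it. When a database covers a small part of reality, such a step silently treats "unknown" as "none", and the statistics downstream lose power.

Enhancer-gene catalogs are very incomplete, so many real binding sites would contribute to no gene. Some regulated processes would miss the threshold and never be assayed. Wider enhancers might seem to compensate, but as a matter of experience, extension to 1 kb worsens enrichment results much more often than it improves them.

The pipeline therefore needs two changes. Enhancers should keep their original boundaries, and every distal peak without a link should go to the gene with the nearest start site. Links should still take priority where they exist, since they can reach targets beyond intervening genes, but they improve on nearest-gene assignment only once the gaps are filled. Before running Poly-Enrich, the facility should confirm that every distal position maps to at least one gene, and recalculate each gene's assigned length from the completed map.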